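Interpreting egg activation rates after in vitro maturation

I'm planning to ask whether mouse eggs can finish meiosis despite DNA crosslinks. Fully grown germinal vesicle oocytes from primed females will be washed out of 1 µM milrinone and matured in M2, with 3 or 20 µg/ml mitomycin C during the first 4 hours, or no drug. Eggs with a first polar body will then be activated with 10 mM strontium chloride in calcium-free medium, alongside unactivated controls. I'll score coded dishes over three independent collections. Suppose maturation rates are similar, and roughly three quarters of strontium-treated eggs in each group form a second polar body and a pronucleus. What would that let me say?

The comparison rests on treated eggs differing from controls by carrying crosslinks. One concern is that mitomycin C might never reach the oocyte's DNA, making all three groups effectively untreated. However, it is a small molecule that readily enters mammalian cells, and the zona pellucida admits much larger ones. It also needs reductive activation, but the enzymes responsible are widespread. Four hours at 3 or 20 µg/ml, roughly 9 or 60 µM, spans exposures that heavily damage somatic cells. Uptake or activation would have to be drastically lower in oocytes for even the higher dose to be inert, which is unlikely. Crosslinks also mainly trigger checkpoints when replication forks meet them, and no replication occurs between the germinal vesicle stage and pronucleus formation, so normal progression is plausible despite damage.

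A second concern is that selecting eggs with a first polar body could compare unusually resistant treated eggs with ordinary controls. That would require appreciable extra loss during maturation, which the similar maturation rates argue against.

Finally, spontaneous activation might not cancel between groups if the drug weakened metaphase II arrest. It would have to be common to account for three quarters of eggs activating, whereas it is usually infrequent in recently matured mouse eggs. The unactivated controls for each dose would reveal it directly.

Provided those controls remain arrested, the result would support the conclusion that mitomycin C at up to 20 µg/ml during the first four hours of maturation does not appreciably prevent completion of meiosis I or, after strontium activation, meiosis II and pronucleus formation. The likeliest reading is that crosslinks do not provoke an effective meiotic arrest, although their presence is inferred from the treatment. It would not show that the lesions were repaired, that chromosomes segregated accurately, or that the embryos could develop, since the first S phase is where unrepaired crosslinks should cause trouble.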